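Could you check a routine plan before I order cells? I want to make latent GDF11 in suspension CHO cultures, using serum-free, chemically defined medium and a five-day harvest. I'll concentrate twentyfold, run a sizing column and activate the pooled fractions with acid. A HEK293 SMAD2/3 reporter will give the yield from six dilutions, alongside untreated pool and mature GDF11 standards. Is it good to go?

Most people would ask about growth factors from serum, but your medium has none. What catches my eye is that everything recovered in a crude separation will be booked as one substance. Anything that travels with the target and registers in the assay then swells the answer. Polymer chemists get caught this way when free crosslinked particles precipitate with cellulose, survive the washes and show up in the spectrum as grafted material.

In your case, CHO proteins will share the pooled fractions, and the reporter can't tell GDF11 from TGFβ or activins. Acid can bring out activity in mock-purified HEK293T medium, with latent TGFβ a plausible but unproven source. I suspect the same of CHO, which would make your yield too high. A latent impurity would be quiet in your untreated wells, fall with dilution and read perfectly well off the standards.

So make some additions before starting. Purify empty-vector CHO medium with the same starting volume, concentration factor and fractions. Give it, your sample and plain buffer an hour at pH 2.5, then neutralize. Activity in the mock but not the buffer would implicate the medium. Run non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist, and take your yield from the drop in calculated concentration. What remains should approximate the mock. Back this up by putting unacidified complex on reporter cells transfected the previous day with its activating protease, TLL2.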